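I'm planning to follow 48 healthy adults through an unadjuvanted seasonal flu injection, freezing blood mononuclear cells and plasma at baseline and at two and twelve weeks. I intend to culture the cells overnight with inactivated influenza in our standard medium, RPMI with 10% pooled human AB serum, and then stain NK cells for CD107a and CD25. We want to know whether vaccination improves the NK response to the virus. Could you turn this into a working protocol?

Add intracellular IFN-γ and make it your measure of whether the cells changed. In pooled adult serum, influenza induces CD107a and CD25 before anyone is vaccinated. With that serum held constant, vaccination lifts CD107a only slightly and leaves CD25 where it was, so your panel could miss an effect.

1. Determine each donor's cytomegalovirus (CMV) serostatus.
2. Thaw all of a donor's visits together, and rest the cells for 4–6 hours without cytokines.
3. Culture 200,000 cells per well for 18 hours, with and without antigen, in 10% AB serum from a single lot. Include anti-CD107a from the start, and add monensin and brefeldin A at 15 hours.
4. If responses are weak, add 12.5 pg/ml IL-12 and 10 ng/ml IL-18, with cytokine-only controls.
5. For CMV-positive donors, add antigen-free wells containing 5 ng/ml IL-12 and 50 ng/ml IL-18. These can reveal enhancement that antigen largely misses.
6. Compare baseline and two-week IFN-γ within each CMV group, since many individuals show no rise. Expect the average increase mainly in seronegative donors, waning by week twelve.
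7. To learn whether the antibodies changed, measure CD107a on the same baseline cells with each donor's pre- and post-vaccination plasma. Start with two-week plasma, split antigen and six hours, and analyse different vaccine types separately.

Results differ between labs, so first try both assays on several donors. Include intact and protein G-depleted portions of your serum, confirming roughly 95% removal by anti-influenza ELISA. If depletion lowers CD107a and CD25 but spares IFN-γ, proceed. If IFN-γ shifts, compare visits only within one medium, and if nothing falls, repeat the ELISA. Should post-vaccination plasma leave CD107a unchanged, vary the timing and antigen form before calling it negative.

Then run the cohort, reporting IFN-γ in fixed serum for the cells and CD107a in paired plasma for the antibodies.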